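A psychologist would naturally assume that more trials give a better measure. Train people on a repeating sequence of key presses, switch sequences, and average their slowing over the whole new block. But they start adapting within a few repetitions, so that average probably understates the initial disruption. Whenever we blend observations that behave differently, a sharp effect can come out looking mild.

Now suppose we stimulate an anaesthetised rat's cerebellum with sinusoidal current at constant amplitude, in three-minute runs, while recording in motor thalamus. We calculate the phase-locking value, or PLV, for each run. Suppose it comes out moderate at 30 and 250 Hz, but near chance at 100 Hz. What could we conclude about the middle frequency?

Ask first what has been blended. PLV puts every spike on a clock face representing one cycle and finds their centre of mass. Like any mean, it drifts towards zero when its contributors disagree. Our run is the psychologist's block, and our spikes are the key presses. Put half at twelve o'clock and half at six, and the centre of mass lands in the middle, however precise the timing.

That pattern is common in this pathway, particularly around 80 to 125 Hz, where entrainment is strongest. It probably reflects converging output from Purkinje cells that face different ways. So we couldn't conclude that 100 Hz works poorly. Our dip might be the peak.

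The psychologist can separate early trials from late ones, but our two groups are interleaved throughout the run. Instead, plot the phase histograms and double every phase, which sends both twelve and six o'clock to twelve. Compute PLV both ways for every cell at all three frequencies, and judge responsiveness from the larger. If the doubled value is significant and exceeds the ordinary one, report a two-peaked response.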